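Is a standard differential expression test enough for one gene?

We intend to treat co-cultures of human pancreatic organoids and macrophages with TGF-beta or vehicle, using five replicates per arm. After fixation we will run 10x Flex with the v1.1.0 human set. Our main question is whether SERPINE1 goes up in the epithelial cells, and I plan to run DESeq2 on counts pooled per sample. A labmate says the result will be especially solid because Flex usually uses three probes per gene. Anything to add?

Accepted answer: Add one check before claiming support from three probes. In pancreatic organoid co-cultures, a single probe can generate nearly all the counts for a gene, however abundant it is. DESeq2 receives the total and cannot tell whether the others contributed.

Go back to the raw probe-by-barcode file and build a table with one row per SERPINE1 probe and one column per sample and cell type. Include any population that should lack the gene. Look at each probe's share, scale the columns by library size, and compute treated over vehicle for each row.

You need another assay, such as qPCR on sorted epithelial cells, in three cases: the ratios disagree beyond replicate variation, the weaker probes are too sparse to assess, or the negative population clearly exceeds ambient background. Getting the same answer after removing weak probes would not validate the strong one, because both analyses lean on it.

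If none of those applies, even a very lopsided split is harmless for this question, as a constant factor cancels from the ratio. Run DESeq2 on the default sums as planned.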